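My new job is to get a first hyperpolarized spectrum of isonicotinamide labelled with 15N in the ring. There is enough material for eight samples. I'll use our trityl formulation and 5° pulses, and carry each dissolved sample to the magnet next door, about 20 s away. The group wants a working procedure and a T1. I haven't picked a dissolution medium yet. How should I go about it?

Between the rooms there is little more than the Earth's field, and my label is on a ring atom that protons can reach. That combination can erase polarization much faster than a high-field T1 suggests. Exchange with the solvent may be responsible, but since that is unproven I can't calculate a safe pH.

If I simply reached for neutral buffer, I might use all eight samples adjusting the polarizer while the loss was happening in the doorway.

My grounds for suspicion come from the isomer. Ring-15N nicotinamide can vanish during neutral transfer, whereas ordinary water at pH 12–13 gets it through with no protective additive or portable magnet. Its lifetime goes on rising many units past its pKa. Heavy water doesn't rescue the neutral sample, and in base can cost both lifetime and polarization. Labs differ even on that compound, so I have to test mine.

I'll run duplicates at pH 13, 11, 9 and 7, all in ordinary water with equal volumes and delays. The first solvent will be 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Since the amide may hydrolyze, base will meet it only at dissolution. I'll acquire without adding acid, record each final pH, and keep whichever condition preserves the most signal.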